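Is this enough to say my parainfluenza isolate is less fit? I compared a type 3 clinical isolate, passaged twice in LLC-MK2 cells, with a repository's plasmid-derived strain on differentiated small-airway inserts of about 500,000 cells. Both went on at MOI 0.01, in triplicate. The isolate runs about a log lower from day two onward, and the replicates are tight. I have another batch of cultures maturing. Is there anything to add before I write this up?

Writing "less fit" now could blame the strain for something that belongs to the tube. Passaged stocks can contain defective interfering particles, which escape titration, compete with complete virus and can trigger interferon. Tight replicates don't help, since they all received the same stock.

An MOI of 0.01 does not reliably avoid this. The share of initially infected cells that also receive a defective particle is roughly 1 − exp(−r × MOI), where r is the number per infectious unit. If r were 10, that would be about 10% at your dose and 1% at 0.001.

Here is how to use your next batch.

1. Run both viruses at 0.001, 0.01 and 0.1, with at least three inserts per condition. Declare 0.001 the primary comparison in advance. If cultures are short, drop the middle dose.
2. Count the cells and multiply by the MOI. For 500,000 cells, you need 500, 5,000 and 50,000 infectious units.
3. Check that every lowest-dose insert becomes infected. Otherwise, move both viruses to about 0.003.
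4. Model log titers with a strain-by-dose interaction, accounting for repeated washes from each insert.
5. Plot each virus's doses together. Extra inoculum should make the peak earlier, so be suspicious if it makes it lower.

If the isolate matches the reference at 0.001 and falls behind only above that, you probably have a stock artifact. If it lags at all doses before the plateau, your claim is supported. A gap only at 0.001 may be a real difference in spread that larger inocula conceal.

To follow up suspected interference, compare genome-to-infectivity ratios or assay defective genomes. Then repeat the top and bottom doses with an independent stock, such as a plaque-purified one. A deficit that vanishes probably came from the original preparation.

The evidence for 0.001 is narrow, comes from influenza, and infers the particles without measuring them. Your threshold may differ, which is why these checks matter.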